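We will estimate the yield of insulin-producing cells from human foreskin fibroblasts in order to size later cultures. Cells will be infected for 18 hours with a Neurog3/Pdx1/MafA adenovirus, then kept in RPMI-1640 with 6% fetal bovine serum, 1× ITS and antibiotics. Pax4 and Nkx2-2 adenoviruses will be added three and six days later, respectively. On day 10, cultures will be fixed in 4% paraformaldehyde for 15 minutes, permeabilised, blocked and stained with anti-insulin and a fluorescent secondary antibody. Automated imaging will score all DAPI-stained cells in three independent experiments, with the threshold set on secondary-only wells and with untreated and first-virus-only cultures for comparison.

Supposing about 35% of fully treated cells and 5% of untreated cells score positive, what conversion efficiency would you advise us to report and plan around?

My first instinct is to subtract and get 30%, but I should consider what these cells have been sitting in. Serum contributes little insulin, whereas 1× ITS typically supplies about 10 µg/ml, or 1.7 µM. For ten days, right up to fixation, each cell binds and swallows insulin. A healthy fibroblast degrades much of it, but a stressed or dying cell can accumulate it. Paraformaldehyde then fixes it in place, and the antibody cannot distinguish it from hormone the cell made.

Would the controls remove this contribution? Secondary-only wells say nothing about genuine insulin acquired from the medium. Untreated fibroblasts should make none, so their 5% already shows background from uptake or nonspecific primary binding. Fully treated cells have also endured three adenoviral infections and forced transcription factor expression, which can alter endocytosis, degradation and membrane integrity. Their background could plausibly be several times higher, enough to explain much of the 30-point difference. First-virus-only cells have had a smaller viral load, so they do not settle it. Some conversion may be real, but these numbers cannot tell me how much.

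I would report only 35% insulin-immunoreactive cells against 5% in controls, and would not plan around either 35% or 30%, since both could substantially overstate conversion. I would stain for human C-peptide, which ITS lacks, ideally after roughly 48 hours without added insulin, exclude dead cells, and include a dose-matched control adenovirus. After confirming INS transcripts, I would size cultures from viable C-peptide-positive cells recovered per fibroblast plated.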